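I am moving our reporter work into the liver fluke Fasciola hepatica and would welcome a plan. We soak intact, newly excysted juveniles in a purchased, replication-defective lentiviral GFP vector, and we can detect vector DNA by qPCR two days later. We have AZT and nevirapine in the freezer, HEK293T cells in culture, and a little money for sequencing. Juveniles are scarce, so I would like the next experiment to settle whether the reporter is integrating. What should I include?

Spend your juveniles on a heated-vector control and your money on junction sequencing. Drug blockade is the familiar test, but in intact Schistosoma mansoni schistosomula, antiretrovirals can leave the provirus signal at roughly untreated levels even when sequencing supports integration. That includes nevirapine, which needs no activation. The evidence is from one laboratory and may not extend to Fasciola, so you must test sensitivity directly and avoid making success depend on it.

1. Treat the vector with DNase and split it. Heat half at 65°C for two hours, then give matched doses to separate groups. Measure early and late vector cDNA at 24–48 hours. The heated group should sit near background.

2. Choose two independent anchor sets in abundant Fasciola retrotransposons. Preamplify between these and the vector, then run vector-specific qPCR. Divide preamplified copies by copies in equally diluted, unamplified DNA. This relative provirus value should be clearly higher with active vector.

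3. Sequence vector–genome junctions, because heating cannot rule out DNA carried in by intact particles. Keep reads containing the vector end and at least 30 uniquely mapped fluke bases at mapping quality 30. Remove duplicates and merge sites within 250 bases.

4. Count separately the junctions where the long terminal repeat's terminal CA directly meets fluke DNA. These bear the signature of integrase, whereas the others may include recombination or library artifacts. They are a small minority in schistosomula, so allow enough sequencing depth.

5. If juveniles remain, add exploratory drug groups with 24 hours of pretreatment, and test the same drug and vector stocks on your HEK293T cells. Inhibition there confirms the reagents, but says nothing about their action inside flukes.

Conclude in favor of integration if heating removes the signal and authentic junctions appear, even if neither drug has an effect. If the signal survives heating or junctions are missing, suspect plasmid or unintegrated DNA. You will still need to check GFP expression separately.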